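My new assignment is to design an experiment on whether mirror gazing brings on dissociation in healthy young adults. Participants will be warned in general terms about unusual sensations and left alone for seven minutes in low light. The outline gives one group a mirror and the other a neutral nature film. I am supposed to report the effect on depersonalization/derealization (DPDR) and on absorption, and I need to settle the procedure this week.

Each score will come from someone describing how they feel after seven solitary minutes, and the control activity contributes to that feeling too. A nature film in this setting raises DPDR in average and high trait dissociators and absorption throughout the range. Subtracting that response could erase a real mirror effect.

I will substitute a factual article, which brings no detectable DPDR rise, and match the room, light and time. I will measure trait dissociation on an earlier day. Both groups will rate DPDR and absorption separately, before and after, since reading still increases absorption in average and high dissociators. I need enough recruits to examine control changes by trait level and to check that the mirror exceeds reading among high scorers.

Is the article certain to work for us? No. It holds up under conditions like these, but I cannot vouch for our particular room and script. I will pilot article, film and mirror with plenty of average and high scorers. If both controls raise DPDR, I will rethink the room and warning. If the film raises it more, or I cannot tell, I will use the article.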